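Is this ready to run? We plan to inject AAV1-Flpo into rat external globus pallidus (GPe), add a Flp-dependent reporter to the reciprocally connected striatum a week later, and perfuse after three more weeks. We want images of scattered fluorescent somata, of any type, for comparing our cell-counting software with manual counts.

Best answer: With connections running both ways, a label may arrive by crossing a synapse or by traveling back along a cell's own axon. That misleads you when you infer wiring from fluorescence. AAV1 in rat GPe can mark mainly recipients despite the heavy return projection, but reports are mixed, so anyone claiming that should check the cells' distribution against GPe terminals and a retrograde tracer.

Your question, however, is whether software and people find the same somata in the same image. Some cells may well be labeled retrogradely, and they are just as good for counting. Run it as written, without direction controls, and call the cells reporter-positive striatal neurons.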